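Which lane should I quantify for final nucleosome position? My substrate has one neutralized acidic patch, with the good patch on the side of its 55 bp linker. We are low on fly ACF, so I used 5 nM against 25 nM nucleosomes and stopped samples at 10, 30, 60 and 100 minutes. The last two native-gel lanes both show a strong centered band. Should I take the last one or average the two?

People usually quantify wherever the gel stops changing, but with less ACF than nucleosome, that plateau can be a long-lived intermediate. Your octamer should continue toward the far end, which may take overnight to days. Use neither lane. Rerun the reaction, adding 4-, 17-, 48- and 90-hour samples, and spare enough enzyme for a small parallel tube at 100 nM. Quantify an endpoint once late lanes several-fold apart agree and look like that tube's product. The timing is loosely established, so if your bands keep moving, report just the direction.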